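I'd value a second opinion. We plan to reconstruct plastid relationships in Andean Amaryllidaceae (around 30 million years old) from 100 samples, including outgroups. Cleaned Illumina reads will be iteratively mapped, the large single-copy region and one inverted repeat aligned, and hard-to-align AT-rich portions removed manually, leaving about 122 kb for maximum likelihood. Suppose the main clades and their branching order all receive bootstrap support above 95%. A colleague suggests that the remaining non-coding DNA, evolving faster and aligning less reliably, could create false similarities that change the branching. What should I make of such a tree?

For non-coding DNA to change the branching, it would need either enough repeated substitutions to obscure its history or alignment errors that consistently unite the same unrelated lineages. Plastid DNA evolves slowly. At roughly one to three substitutions per thousand sites per million years, even spacers in lineages separated for 30 million years would differ by only about 5 to 15%, and most of your comparisons will be much closer. That is well short of saturation, and a likelihood model with rate variation handles the occasional repeated change.

Alignment errors concentrate in the AT-rich stretches you are removing. Scattered leftovers could nudge a very short, weak branch, but are very unlikely to produce a strongly supported false backbone across 122 kb. At this depth, the faster sites supply much of the useful signal, and discarding them would mainly cost resolution.

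I would keep the non-coding DNA and accept the tree as a well-supported estimate of the plastid relationships, including both the main clades and their branching order.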